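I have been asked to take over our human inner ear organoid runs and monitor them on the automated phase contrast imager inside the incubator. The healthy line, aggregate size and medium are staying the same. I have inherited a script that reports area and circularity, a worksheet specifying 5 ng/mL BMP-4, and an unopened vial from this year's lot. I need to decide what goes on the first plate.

I cannot trust the worksheet's dose, since requirements reportedly differ up to sixteenfold between preparations. My plate therefore needs zero BMP-4 plus twofold steps from 0.625 to 20 ng/mL. Area and circularity respond too inconsistently to choose among them. Instead, I will export day 3 images of ten aggregates per dose and draw three lines across each outer epithelium. Whichever dose averages nearest 36 µm wins, with roughly 6 µm of scatter expected. Since other labs report mixed success, I will test my pick with otic staining around day 21.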